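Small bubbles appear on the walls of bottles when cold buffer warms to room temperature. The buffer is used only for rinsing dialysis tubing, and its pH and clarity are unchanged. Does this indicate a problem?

No, this is normal. Cold water holds more dissolved air than warm water, so the excess comes out as the buffer warms and collects at tiny imperfections on the bottle walls. The buffer is fine for rinsing dialysis tubing, and there is no need to remake or degas it.

- If bubbles cling to the tubing, swirl or tap them off. When you set up the dialysis itself, check that the membrane is fully wetted and submerged.
- If you would rather not have them, let the bottle reach room temperature with the cap loosened, then give it a swirl before use.

Degassing would only be worthwhile if you later used this buffer on a chromatography system or in a sensitive optical or calorimetric measurement, where bubbles disturb the flow or signal. In that case, warm it to the working temperature first and stir it under vacuum for 10 to 15 minutes.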